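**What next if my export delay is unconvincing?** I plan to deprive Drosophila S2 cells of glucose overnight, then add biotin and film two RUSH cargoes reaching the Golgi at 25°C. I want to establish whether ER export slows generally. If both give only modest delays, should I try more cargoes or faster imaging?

**Best answer.** Either option repeats measurements that start with the same trigger, and a confirmation cannot expose a weakness it inherits. A network trained on summed dye signals can pass tests on more such sums yet misread real mixtures, probably because it relies on spectral details that they don't reproduce.

Your cargoes all need biotin to unhook them. If deprivation slows that, you would be measuring a false export defect ever more precisely.

In fly cells this is only a suspicion, but in long-starved human cells RUSH can lag while other assays look normal. So change the release mechanism: try an aggregating FKBP cargo, starting with 50 µM SLF ligand in each condition's medium. Also follow an endogenously tagged cargo needing no trigger. Claim general slowing only if both join RUSH in showing it.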